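When HIV-1 REJO particles made in 293T cells are pelleted through sucrose and Western blotted, anti-gp120 antibodies detect two Env bands, near 120 and 140 kDa. The natural test for uncleaved gp160 is an anti-gp41 blot, with both bands called gp120 if neither stains. However, the answer depends on the antibody. A cocktail of seven anti-gp41 monoclonals (181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556), at 1 µg/ml each, stains free gp41 strongly and neither band of the doublet. Yet 2F5, an antibody to the gp41 membrane-proximal external region (MPER), stains free gp41 and, weakly, the upper band, leaving the lower band blank.

The likely explanation is that the upper band is uncleaved gp160 and the lower is gp120. This isn't proven, and the upper band could be mostly a gp120 glycoform with a little co-migrating precursor. Why the antibodies disagree is unknown. Don't assume that the whole upper band is precursor, or that the lower band's share of the signal equals the cleaved fraction.

Probe a parallel blot with 2F5 at 2 µg/ml, and expect a faint upper band where the cocktail shows none. Start there with other strains that carry the epitope, too. The doublet also occurs in REJO signal peptide mutants and in JRFL made in 293T cells, but the antibody discrepancy isn't established for other strains, producer cells, cocktails or MPER antibodies.

Glycan analysis can support the assignment without settling it. Under reducing conditions, PNGase F digestion of REJO Env gives anti-gp120-reactive products near 60 and 90 kDa, the sizes expected for deglycosylated gp120 and gp160, whereas Endo H lowers the signal only to about 90 kDa. On lectin blots at 2 µg/ml, mannose-binding GNA detects only the upper band in both REJO and JRFL. Fucose-binding AAL favors the lower band in wild-type REJO but binds both in JRFL and some REJO mutants, so don't expect a clean split.

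To check the assignment, run Env-free particles and known gp160 beside your sample, matching the gp160 to the upper band's anti-gp120 signal. Similar, specific 2F5 staining of the standard and the upper band supports precursor. A negative cocktail blot still counts against precursor if the cocktail detects that matched standard.

Without that control, strong staining of free gp41 shows only that some Env is cleaved. Do not call the doublet all gp120 on the strength of a negative cocktail blot, and treat the upper band as probably containing uncleaved gp160.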